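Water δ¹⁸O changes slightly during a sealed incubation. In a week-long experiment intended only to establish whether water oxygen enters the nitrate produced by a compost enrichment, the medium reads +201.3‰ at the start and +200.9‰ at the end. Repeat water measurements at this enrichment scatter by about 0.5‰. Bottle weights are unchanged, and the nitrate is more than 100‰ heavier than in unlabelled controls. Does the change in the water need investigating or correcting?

No, it needs neither investigating nor correcting. The 0.4‰ change is smaller than the 0.5‰ scatter of your repeat measurements, and the unchanged bottle weights give no sign of evaporation or leakage. Even if it were real, it would be negligible beside a nitrate enrichment of more than 100‰.

Report the water as the mean, +201.1‰, with its measurement precision, and go ahead with your conclusion that water oxygen enters the nitrate. When writing up, bear in mind that the label can arrive both directly during oxidation and through exchange between nitrite and water, so the result shows incorporation without identifying the route.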